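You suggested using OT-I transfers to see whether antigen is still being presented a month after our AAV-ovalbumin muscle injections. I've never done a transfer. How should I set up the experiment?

Transfer dye-labelled naive OT-I cells at one month and measure their division three days later. Use four or five mice each for month-old AAV-ovalbumin, an irrelevant AAV injected at the same time, and a positive control given 50 µg ovalbumin plus adjuvant around the time of transfer. Donors should be sex-matched and congenically marked, such as CD45.1 for ordinary B6 recipients, and ideally Rag-deficient.

Mash spleen and lymph nodes through a 70 µm strainer and purify CD8 cells by negative selection. One donor usually gives five to ten million. Check that they are mostly Vα2-positive, Vβ5-positive and CD44-low. Label at up to ten million per ml in 5 µM CellTrace Violet in PBS for 20 minutes at 37°C, quench with serum-containing medium, and wash twice in PBS. Filter, keep on ice, and promptly inject one million in 100 to 200 µl by tail vein. Warm the mice and practise beforehand, since missed injections are the usual beginner's problem. Retro-orbital injection under anaesthesia is easier if your protocol allows it.

At 72 hours, collect the draining nodes (popliteal, inguinal and iliac for hindlimb muscle), a distant node and spleen separately. Stain for viability, CD8, both congenic markers, CD44 and CD69, and add counting beads. Acquire the whole node sample, aiming for at least several hundred donor cells, and set the undivided gate on the irrelevant AAV group. Save some labelled cells for compensation.

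Dye dilution with rising CD44, absent from the negative controls, means antigen is still being presented. Compare each node with the same node in the irrelevant AAV group, since a distant node may not be antigen-free. Division concentrated in draining nodes suggests a local source, whereas equal division everywhere could reflect spread of vector or antigen, or recirculation of divided cells. If only the positive control divides, try a six-day harvest and measure ovalbumin transcripts in the muscle. Naive cells mainly survey lymphoid tissue and compete with the host's own response, so a negative result doesn't exclude expression in the muscle itself.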